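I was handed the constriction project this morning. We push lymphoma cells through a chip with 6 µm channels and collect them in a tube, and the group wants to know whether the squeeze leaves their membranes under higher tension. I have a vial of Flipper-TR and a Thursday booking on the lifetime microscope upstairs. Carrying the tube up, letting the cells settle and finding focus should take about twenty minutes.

A hasty result could say "no change" simply because my cells recovered on the way. I need to stain them alive, then fix them within about a minute of squeezing, using 4% paraformaldehyde for 15 minutes. Lifetime differences can survive that, with stretched cells still reading higher. I'll fix unsqueezed and recovered cells identically. The evidence for this is thin, so I'll also fix cells swollen in half-strength PBS beside isotonic ones. Unless the swollen cells read higher, a null means nothing. I'll report only relative lifetime shifts.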